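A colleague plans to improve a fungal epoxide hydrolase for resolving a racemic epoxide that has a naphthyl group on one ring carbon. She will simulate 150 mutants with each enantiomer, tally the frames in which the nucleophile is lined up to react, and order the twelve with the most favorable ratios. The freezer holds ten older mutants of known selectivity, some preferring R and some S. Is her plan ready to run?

Most people would start with those tallies, but counting near-attack conformations can discard the mutants she wants. For limonene epoxide hydrolase with cis-stilbene oxide, it picks the wrong enantiomer about half the time, even with extra sampling. Whether her enzyme shares the problem is unknown, though the naphthyl group is a warning. She should first put the ten older mutants through the identical protocol. It must recover both R and S preferences and beat always guessing the commoner one. If it does, she can filter. Otherwise, she should choose by measured selectivity.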